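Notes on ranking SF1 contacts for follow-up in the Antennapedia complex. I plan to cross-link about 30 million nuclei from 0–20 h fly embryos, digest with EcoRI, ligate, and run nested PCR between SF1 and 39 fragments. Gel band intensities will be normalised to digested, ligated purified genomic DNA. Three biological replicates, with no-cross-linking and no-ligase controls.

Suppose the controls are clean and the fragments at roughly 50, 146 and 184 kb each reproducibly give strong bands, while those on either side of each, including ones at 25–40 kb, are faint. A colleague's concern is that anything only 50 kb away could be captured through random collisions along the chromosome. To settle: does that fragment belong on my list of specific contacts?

If the 50 kb contact eventually proved false despite clean controls, the obvious suspect would be random collision. Such collisions require both cross-linking and ligase to be detected, so neither control exposes them, and they certainly occur at this distance. However, their frequency falls fairly smoothly with separation. They should make the 25–40 kb fragments at least as strong as the 50 kb fragment, whereas those fragments are faint, as are the ones just beyond it. Proximity alone cannot produce that local peak.

The other candidate is a fragment-specific detection bias. Normalising to ligated genomic DNA largely corrects primer efficiency, but it cannot correct unequal EcoRI access in fixed chromatin, and nested PCR can distort band ratios. These effects would have to favour this fragment severalfold over neighbours on both sides in every replicate. That is possible, but nothing here points to it, and PCR saturation would tend to flatten a peak.

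The 50 kb fragment therefore belongs on the list, alongside those at 146 and 184 kb, because it rises reproducibly above its local background. Gel intensities support only a coarse ranking among the three, and each represents a contact averaged over mixed tissues and stages.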